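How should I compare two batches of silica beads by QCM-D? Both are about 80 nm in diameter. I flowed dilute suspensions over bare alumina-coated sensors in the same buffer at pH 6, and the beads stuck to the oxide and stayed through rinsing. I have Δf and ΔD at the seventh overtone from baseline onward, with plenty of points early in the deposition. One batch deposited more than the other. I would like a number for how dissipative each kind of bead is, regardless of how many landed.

**Best answer**

The standard treatment is to extrapolate ΔD/|Δf| linearly to zero |Δf|, and its weakness appears when linkers hold the particles above the sensor. In that geometry, hydrodynamic interactions keep the ratio climbing as coverage falls, roughly as |Δf|^−0.15, so the intercept depends on the fitting window.

Your beads sit directly on the oxide, so the standard treatment is right for you.

1. Zero both signals just before the beads arrive, and use the same frequency normalization for both batches.
2. Plot ΔD/|Δf| against |Δf|, dropping the first points where noise dominates.
3. Fit a straight line to the early portion, ideally below about 5% area coverage.
4. Compare the intercepts, and report the fitting ranges with them.

The choice that matters most is staying at low coverage. Beyond about 5%, |Δf| stops being proportional to the number of adsorbed beads, and ΔD usually peaks near 20%. Endpoint ratios or whole-trace fits would therefore mix crowding into your comparison. Shorten the window a little to confirm that each intercept holds steady.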